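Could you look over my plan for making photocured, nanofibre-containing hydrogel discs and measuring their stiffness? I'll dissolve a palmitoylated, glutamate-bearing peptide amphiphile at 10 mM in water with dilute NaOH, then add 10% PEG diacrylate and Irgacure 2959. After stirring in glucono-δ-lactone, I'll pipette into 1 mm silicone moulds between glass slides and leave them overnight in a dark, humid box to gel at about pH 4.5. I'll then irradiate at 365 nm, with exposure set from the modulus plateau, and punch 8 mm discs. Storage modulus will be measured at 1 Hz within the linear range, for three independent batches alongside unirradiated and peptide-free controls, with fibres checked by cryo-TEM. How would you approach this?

I'll follow the chemistry in order, since the fibres need to form before the covalent network fixes them in place. Dilute NaOH deprotonates the glutamates and disperses the amphiphile, then glucono-δ-lactone slowly lowers the pH and promotes assembly. That delay should allow time to fill the moulds, and overnight darkness prevents premature curing.

My first question is whether the PEG diacrylate survives. Its esters can hydrolyse in strong base, but the exposure here is to dilute base and ends as the lactone hydrolyses. The long wait occurs near pH 4.5, where these esters are fairly stable. Michael addition could consume acrylates if the peptide carried thiols or free amines, but none are described, and acidification would suppress that reaction anyway.

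Could the acid or the fibres prevent curing? Irgacure 2959 generates radicals by direct cleavage and needs no amine partner, so mild acidity should not disable it. It absorbs weakly at 365 nm, but setting exposure from the modulus plateau accounts for that, and weak absorption helps light penetrate evenly. Scattering by fibres should be tolerable over 1 mm. Oxygen could inhibit curing beside the silicone, but glass covers both faces and punching lets you leave that margin behind.

PEG might alter fibre assembly, although cryo-TEM will show whether fibres are present. Raising the pH could disrupt them, but you describe no transfer into neutral buffer, so the modulus will represent the acidic gel as prepared. The humid box limits drying, while the unirradiated and peptide-free controls show what curing and peptide each add. The unirradiated gels may be fragile, but that is an ordinary handling issue.

I'd go ahead as planned. I'm fairly confident that the steps are compatible, and none of these risks looks large enough to justify a change.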